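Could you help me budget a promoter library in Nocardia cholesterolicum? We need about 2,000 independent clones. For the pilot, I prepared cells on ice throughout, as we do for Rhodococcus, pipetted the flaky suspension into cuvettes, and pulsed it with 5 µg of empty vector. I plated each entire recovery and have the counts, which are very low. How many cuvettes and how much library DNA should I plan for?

Hold off on scaling up that pilot, because it may greatly overstate what you need. Ice-cold washes can make this organism clump, and cells inside flakes probably receive little DNA and an uneven pulse.

Split a fresh, unchilled culture. Wash both halves three times in water and once in 10% glycerol, one half cold and the other at room temperature. Compare clumping under a microscope, match densities, chill both equally, and pulse identically. Include no-DNA controls and verify colonies by PCR. Repeat with independent cultures, since the evidence for warmer washes is limited to one strain and supplies no dependable multiplier.

For each preparation, calculate efficiency as colonies ÷ (µg of DNA × fraction plated). Take the better procedure, which is likely to be the room-temperature one, and measure it again with your actual library DNA. Then the DNA required is 2,000 ÷ efficiency, and the cuvette count is that mass divided by 5 µg.

Yields may remain modest, so allow a margin. Schedule fresh cells for each session, because freezing them is unvalidated.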